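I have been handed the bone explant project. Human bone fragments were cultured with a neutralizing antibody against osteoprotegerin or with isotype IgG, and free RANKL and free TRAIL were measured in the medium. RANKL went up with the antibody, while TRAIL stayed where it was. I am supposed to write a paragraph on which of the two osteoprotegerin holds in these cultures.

The usual reading would be that it holds RANKL and hardly any TRAIL, but that assumes the antibody frees both equally well. Each rise is roughly the bound pool times the fraction displaced. An antibody can dislodge one ligand and leave another attached, even where their binding sites overlap.

So I need to see TRAIL come off. I'll coat wells with osteoprotegerin, block them, and load each ligand separately for two hours. Loading must come first, or I'm only testing prevention of binding. Then I'll add antibody or isotype for about six hours, keeping ligand constant and bracketing the culture dose. After washing, I'll detect retained ligand, subtract background, and calculate the fraction displaced as 1 − (antibody signal / isotype signal). I'll also check that the ELISAs tolerate the antibody and ignore bound ligand.

If TRAIL comes off, its flat level suggests a small pool or fast removal. If it stays on, I'll need to measure the complexes directly. For now, my paragraph will call the TRAIL result inconclusive.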